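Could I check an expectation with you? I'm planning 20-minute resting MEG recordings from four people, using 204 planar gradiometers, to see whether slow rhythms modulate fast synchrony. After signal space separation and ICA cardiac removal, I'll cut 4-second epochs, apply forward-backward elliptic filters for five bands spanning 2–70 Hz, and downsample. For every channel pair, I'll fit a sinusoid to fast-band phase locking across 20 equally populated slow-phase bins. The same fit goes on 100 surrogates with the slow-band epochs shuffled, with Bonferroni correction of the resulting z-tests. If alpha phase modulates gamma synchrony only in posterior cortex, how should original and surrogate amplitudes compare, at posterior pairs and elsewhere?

At posterior pairs, the original alpha–gamma amplitudes should clearly exceed the surrogates, while elsewhere the two should be similar and small. They won't be zero, because a sinusoid fitted to noise always has some amplitude.

Shuffling breaks the timing between alpha phase and gamma synchrony, so real modulation collapses to that noise floor. Could all the processing manufacture a difference? It would have to tie gamma phase locking to the simultaneous alpha phase. Signal space separation and ICA removal apply linear spatial mixing, and the filters are linear too, so they don't generate coupling between independent bands. Filter edge transients sit at the same epoch positions after shuffling, equally populated bins keep the sample-size bias constant, and any fitting bias is shared by the surrogates. I wouldn't expect the pipeline to produce your effect.

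With about 300 epochs per person, appreciable modulation should appear as a posterior concentration of significant pairs, fading across neighbouring sensors that see the same cortex, with at most scattered hits elsewhere.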